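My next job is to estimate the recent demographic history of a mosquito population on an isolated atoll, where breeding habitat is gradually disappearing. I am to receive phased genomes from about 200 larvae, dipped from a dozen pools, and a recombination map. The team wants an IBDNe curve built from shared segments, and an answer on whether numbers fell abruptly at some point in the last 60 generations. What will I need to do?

Most people would run the program, see whether it dips, and raise the minimum segment length from 2 to 4 cM to confirm. That sounds sensible, since segments from 20 generations ago average 2.5 cM. But in simulated shrinking Plasmodium falciparum populations, part of a false dip at that date comes from long segments with ancestors under 1.5 generations back. Removing those greatly reduces it. A higher minimum keeps them, so surviving that test proves little.

Larvae from one pool may be siblings, which makes this relevant to me. Still, labs have had mixed results, and a diploid insect may behave differently from the parasite. I need my own test.

First I'll simulate a smooth decline with our map, marker density and pool sampling, and store the genealogies. From those I'll extract true segments, and I'll run our caller on the simulated genotypes. Next I'll strip out true segments younger than 1.5 generations, together with calls that overlap them in the same pair. Then I'll fit IBDNe four times, on true and called segments, each intact and stripped.

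If stripping reduces a dip, relatives become a possible source of one on the atoll. If only the calls keep dipping, I'll suspect calling errors. If the true segments keep dipping, I'll look to the estimator or the sampling.

I can't strip the real data by age, because I won't know the ages. I can prune individuals. For haploid parasites, pruning until no pair shares over half its genome removes the closest relatives, yet field curves still dip, and nobody knows whether leftover relatives, real decline or structure is responsible. If my simulations point to relatives, I'll try stricter pruning first, judging thresholds against the simulated history because its benefit hasn't been shown.

I'll deliver the general trend and flag any such dip as possibly artificial. I'll report an abrupt fall only if something independent, such as trap counts, backs it.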